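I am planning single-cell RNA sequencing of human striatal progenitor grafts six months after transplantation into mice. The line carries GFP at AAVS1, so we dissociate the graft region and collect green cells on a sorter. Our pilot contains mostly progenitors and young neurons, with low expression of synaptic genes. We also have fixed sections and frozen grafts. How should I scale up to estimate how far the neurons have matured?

Count the human neurons in intact sections, independently of GFP, before you sort any more. Differentiating neurons can shut down a transgene even at AAVS1. If this happens mainly in older neurons, your gate discards them with the mouse cells, and sequencing more green cells will only reproduce the error. The evidence for that pattern is sparse, so establish it in your own material.

1. Stain for human nuclear antigen with NeuN or MAP2, adding SOX2 and DCX in companion panels. Choose human neurons while the green channel is off.

2. Reveal native GFP and classify each neuron as bright, dim or negative. Relate these classes to your gate by imaging sorted cells before and after fixation. Avoid anti-GFP, which would credit you with cells the sorter misses.

3. For every mouse, calculate f, the share of human neurons bright enough to collect. Compare young and mature neurons, at several graft ages if available. A lower share among mature cells indicates bias.

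4. Check that the starting progenitors are almost uniformly green, and watch for fading as a sister culture differentiates. This helps separate later silencing from an initially mixed population.

5. Sample the missing cells. Sequence nuclei from the frozen grafts without a GFP gate and identify human nuclei by alignment to both genomes. For fresh sorts, keep bright, dim and negative fractions separately and confirm species the same way. Dissociation itself can also lose mature neurons.

6. Bound the pilot result. If v is the mature proportion among collected neurons, the proportion among all graft neurons lies between fv and fv + 1 − f, before sampling error and handling losses.

Describe the pilot as a profile of GFP-positive cells that may omit more mature neurons. Human neurons develop slowly, so the graft could still be young. If almost all of them remain bright, the gate is of little concern.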